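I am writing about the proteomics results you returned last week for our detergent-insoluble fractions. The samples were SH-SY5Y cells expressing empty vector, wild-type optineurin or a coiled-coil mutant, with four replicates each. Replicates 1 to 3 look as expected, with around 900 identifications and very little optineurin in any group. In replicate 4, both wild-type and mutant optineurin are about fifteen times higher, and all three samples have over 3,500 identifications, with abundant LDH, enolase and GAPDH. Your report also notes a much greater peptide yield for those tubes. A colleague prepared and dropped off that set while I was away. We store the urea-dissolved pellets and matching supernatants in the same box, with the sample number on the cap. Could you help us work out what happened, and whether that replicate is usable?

The likeliest explanation is that the supernatants from replicate 4 were submitted instead of the pellets. Abundant LDH, enolase and GAPDH, high peptide yield and four times as many identifications all indicate soluble lysate. That would also explain why wild-type and mutant optineurin rose together. The other possibility is substantial carryover into the pellets through incomplete lysis or a missed wash.

I would check the following:

- Look in the box and ask your colleague which tubes they took. If the replicate 4 pellets are untouched and the supernatants are missing or depleted, you have your answer.
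- If that is inconclusive, run both remaining fractions beside a good replicate, with a total protein stain and GAPDH blot. A clean pellet points to a tube mix-up, whereas a GAPDH-rich pellet points to the preparation.

The current replicate 4 data are not usable as an insoluble fraction, and normalization cannot correct them. If the true pellets are there, please send them with an aliquot of an earlier sample so we can check for batch differences. Otherwise, exclude all three samples, record why, and analyze replicates 1 to 3, preparing a fresh set if you need four. Those three show no obvious accumulation of insoluble mutant optineurin.

For future sets, different cap colors and separate boxes would make the fractions harder to confuse.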